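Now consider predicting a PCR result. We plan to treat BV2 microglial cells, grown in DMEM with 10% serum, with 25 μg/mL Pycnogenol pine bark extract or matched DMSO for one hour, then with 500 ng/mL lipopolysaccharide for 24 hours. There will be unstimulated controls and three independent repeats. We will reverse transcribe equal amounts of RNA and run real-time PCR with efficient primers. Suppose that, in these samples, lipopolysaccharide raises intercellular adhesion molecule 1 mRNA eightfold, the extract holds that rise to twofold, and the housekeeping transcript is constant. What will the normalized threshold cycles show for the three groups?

With efficient primers, we get one cycle per doubling, and more transcript means an earlier threshold. Our normalized value, ΔCt, is the target Ct minus the housekeeping Ct.

What else differs between groups? Only the extract samples have met polyphenols, which can inhibit reverse transcription and PCR. Equal inhibition of both transcripts would cancel, but unequal inhibition would not, and we would need a twofold differential bias to move the answer by one cycle. At 25 μg/mL, with the medium removed and the RNA purified, carryover should be far too low for that. Matching housekeeping Cts and a normal cDNA dilution series would confirm it.

Lipopolysaccharide could also shift the reference gene, but we are given that it stays constant, so the subtraction holds.

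We therefore expect ΔCt to be three cycles below the unstimulated control with lipopolysaccharide alone, and one cycle below it with lipopolysaccharide plus extract. If the control ΔCt were 10, for illustration, we would read 10, 7 and 9. The ΔΔCt values are 0, −3 and −1, giving relative expression of 1, 8 and 2, with the extract group two cycles later than lipopolysaccharide alone.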